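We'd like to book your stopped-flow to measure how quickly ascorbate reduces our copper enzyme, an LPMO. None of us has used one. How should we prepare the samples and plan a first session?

Plan a half day following tryptophan fluorescence, which rises in many LPMOs when Cu(II) is reduced. The copper absorbance is too weak to use. Check beforehand in an ordinary fluorimeter that ascorbate changes your enzyme's signal.

1. Load the enzyme with copper and desalt it, since free copper oxidizes ascorbate. Bring about 5 mL at 10 µM, remembering that mixing halves all concentrations.
2. Use one filtered, Chelex-treated buffer for everything, such as 50 mM MOPS at pH 7, and bring 200 mL spare. Phosphate slows the reduction of some LPMOs, so if your usual assays use it, repeat the series in that buffer at the same pH and temperature.
3. Make ascorbate that day, with about 3 mL each at 0.1, 0.2, 0.4, 0.8 and 1.6 mM, keeping it in at least tenfold excess.
4. Deoxygenate the solutions and carry them in gastight syringes, because oxygen reoxidizes the copper. Sparge buffers with nitrogen, but never bubble the protein. Arrange for the instrument to be flushed anaerobically beforehand.
5. Start at 25 °C, exciting at 280 nm with a 320 nm long-pass filter. Switch to 295 nm if ascorbate absorbs too much light.
6. Shoot enzyme against buffer for the baseline. Then work upwards in ascorbate, recording five traces each after clearing shots. Try 2 seconds initially and adjust to cover at least five half-lives.

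Fit each trace to a single exponential and plot the observed rate against final ascorbate concentration. The slope is your second-order rate constant, which you should report with the buffer, pH and temperature. If traces outrun the dead time, cool to 10 °C.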